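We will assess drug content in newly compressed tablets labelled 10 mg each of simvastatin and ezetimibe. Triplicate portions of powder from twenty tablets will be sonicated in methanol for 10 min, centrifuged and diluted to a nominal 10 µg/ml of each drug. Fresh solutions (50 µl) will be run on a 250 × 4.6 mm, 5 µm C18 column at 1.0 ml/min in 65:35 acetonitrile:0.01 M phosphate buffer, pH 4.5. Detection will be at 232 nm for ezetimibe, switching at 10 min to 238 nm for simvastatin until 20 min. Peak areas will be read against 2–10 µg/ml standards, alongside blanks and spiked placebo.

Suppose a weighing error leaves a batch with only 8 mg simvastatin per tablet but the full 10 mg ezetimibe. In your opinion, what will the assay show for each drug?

Let's follow the powder through. We dilute according to the label, so the faulty tablets give us 8 µg/ml simvastatin and 10 µg/ml ezetimibe. Both dissolve readily in methanol, and on this column ezetimibe should elute early and the more hydrophobic simvastatin much later. Our standards will confirm that each falls within its detection window.

Could breakdown products hide the shortfall? To make 8 mg look like 10 mg, we would need a co-eluting signal a quarter as large as the true simvastatin peak. With new tablets, brief extraction and fresh solutions, we expect very little degradation. Simvastatin's main hydrolysis product, the hydroxy acid, is more polar and should elute earlier. Even if it co-eluted, it would only restore signal lost from the parent, and could not replace drug that was never weighed in. Traces beneath ezetimibe would barely move its result, while spiked placebo checks recovery and excipient interference.

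We should therefore find about 8 mg simvastatin per tablet, or 80% of label, and about 10 mg ezetimibe, or 100%. Ezetimibe sits at the top of our calibration range, so we can dilute further if it reads slightly over. The batch will clearly fail a typical 90–110% limit for simvastatin alone.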